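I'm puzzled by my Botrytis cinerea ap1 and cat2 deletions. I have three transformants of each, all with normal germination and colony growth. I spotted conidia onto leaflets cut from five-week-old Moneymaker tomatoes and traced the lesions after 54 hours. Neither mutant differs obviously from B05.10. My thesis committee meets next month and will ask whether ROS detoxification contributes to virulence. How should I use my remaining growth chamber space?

Fill it with bean, Nicotiana benthamiana and Arabidopsis, and leave their leaves attached. Cut tomato can make impaired strains look normal. Your cat2 lines may really be unaffected, but ap1 can show a defect on most hosts, though Arabidopsis may miss it. That is why you need several.

Infect these and your leaflets side by side with ungerminated spores at 100,000/mL. Do three runs of five plants per host, giving each plant at least three inoculations per strain. Keep your scoring time, note how often lesions form, remove the droplet area, and normalise to B05.10 for each host and run. Test strain × host in a model containing both main effects, run and plant. If it is supported, show your committee separate effects.

Reserve a shelf for RBOHD activation-impaired Arabidopsis. For any mutant weakened on normal Arabidopsis, divide its ratio to B05.10 on impaired plants by its ratio on normal ones. An interval above one points to host ROS.

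Include some attached Moneymaker too. Evidence is sparse, and a weaker tomato burst remains an untested explanation.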